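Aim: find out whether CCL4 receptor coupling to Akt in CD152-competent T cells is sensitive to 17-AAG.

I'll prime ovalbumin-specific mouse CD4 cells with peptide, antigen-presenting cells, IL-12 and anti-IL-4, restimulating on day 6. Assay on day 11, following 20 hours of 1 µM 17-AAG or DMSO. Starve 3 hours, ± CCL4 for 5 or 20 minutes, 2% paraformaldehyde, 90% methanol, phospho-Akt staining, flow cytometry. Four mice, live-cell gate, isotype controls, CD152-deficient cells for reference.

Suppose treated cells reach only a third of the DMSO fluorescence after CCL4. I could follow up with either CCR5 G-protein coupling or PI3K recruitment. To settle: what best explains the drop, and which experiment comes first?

Let's follow the Akt molecule, since our fluorescence counts phosphorylated copies per cell. That depends on both how much Akt is present and what fraction gets phosphorylated.

Akt needs Hsp90 to remain stable. When we add 17-AAG, it loses that support, is ubiquitinated and goes to the proteasome. Twenty hours at 1 µM gives ample opportunity for depletion, and its activating kinase PDK1 can fall too. Three hours of starvation is unlikely to restore the pool. If a third of the Akt remains, perfectly normal coupling could give a third of the signal, and a loss of roughly that size is plausible.

Next we add CCL4. CCR5 activates Gi, PI3K makes PIP3, and the surviving Akt moves to the membrane to be phosphorylated. Fewer surface receptors or weaker coupling could cost us signal here, but we need neither to explain the drop. Phosphatases then remove the phosphate, although a simple timing shift is unlikely if both time points are low.

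Finally we fix, permeabilize, stain and gate. Extraction losses should be similar in both arms. The live gate leaves dead cells behind but keeps living, Akt-depleted ones. Isotypes estimate background, and CD152-deficient cells test dependence on CD152, so none of our controls reveals missing Akt.

Our best explanation is therefore loss of Akt protein, possibly with PDK1, and neither proposed follow-up comes first. We should measure total Akt alongside basal and stimulated phospho-Akt, blotting equal numbers of viable cells, and include PDK1 and a surface CCR5 stain. If phospho-Akt falls in proportion to total Akt, we have no evidence of uncoupling. We can then try roughly 30 to 60 minutes of 17-AAG, confirming that these proteins are preserved. If the response still falls, we test G-protein coupling, then PI3K recruitment.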